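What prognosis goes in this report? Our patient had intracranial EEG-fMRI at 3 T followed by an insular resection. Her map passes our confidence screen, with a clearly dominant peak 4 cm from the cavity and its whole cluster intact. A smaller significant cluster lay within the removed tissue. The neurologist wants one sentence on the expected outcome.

Most people would predict failure from that distant peak, but that reading is supported only when no significant cluster was removed. Electrodes can dim the real focus into a runner-up, and patients like yours often fare well. Write, "The map is partially discordant and indeterminate for outcome." Don't call it favourable, because the evidence is scant and other groups' findings are mixed. Check whether the smaller cluster sits near contacts and survives other thresholds, and how similar patients have done at your centre.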